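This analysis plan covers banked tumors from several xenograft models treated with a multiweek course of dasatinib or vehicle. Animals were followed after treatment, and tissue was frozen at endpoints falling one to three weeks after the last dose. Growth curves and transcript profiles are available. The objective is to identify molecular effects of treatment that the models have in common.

We hypothesize that Src family kinases, their substrates and additional dasatinib targets will still show reduced phosphorylation. Predicting recovery from plasma half-life would overlook how long chronically treated tissue can stay altered. Phosphotyrosine mass spectrometry will be the primary readout, since transcripts may reveal no shared change. Regrowing tumors will remain eligible. Intensities will be adjusted using immunoprecipitation supernatant medians, expressed as log2(treated / same-model vehicle mean), and tested across models with Benjamini–Hochberg correction. Because persistence is not well characterized, we will also plot these ratios against days since dosing.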